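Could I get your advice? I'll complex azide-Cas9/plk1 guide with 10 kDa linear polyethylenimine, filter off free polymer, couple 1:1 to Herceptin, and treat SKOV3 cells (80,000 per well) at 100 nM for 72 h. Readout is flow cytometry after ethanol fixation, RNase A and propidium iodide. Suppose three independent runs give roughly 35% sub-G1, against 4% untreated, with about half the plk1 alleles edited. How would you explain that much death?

What catches my eye is that the comparator is untreated cells, so the 35% includes anything the package does by itself. Could that be most of it? Polyethylenimine can kill, but mainly as free polymer and at higher molecular weights, and yours is short, linear and filtered. If a few chains remain per Cas9, that is roughly a few micrograms per millilitre, partly neutralised by the complex. Herceptin at 100 nM mostly slows growth in culture, and Cas9 protein is well tolerated. I'd expect a few percentage points from the package, well short of your 31-point rise.

Now, does the editing account for it? With half the alleles edited, and treating the locus as two copies, roughly a quarter to a half of the cells would have both hit, mostly by frameshifts. Cells lacking Plk1 arrest in mitosis and then undergo apoptosis, and 72 hours allows time for that. Their fragmented DNA leaks out after ethanol fixation, putting them in sub-G1.

So I'd explain the death mainly as apoptosis following plk1 disruption. A scrambled-guide conjugate would put a number on the remainder.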